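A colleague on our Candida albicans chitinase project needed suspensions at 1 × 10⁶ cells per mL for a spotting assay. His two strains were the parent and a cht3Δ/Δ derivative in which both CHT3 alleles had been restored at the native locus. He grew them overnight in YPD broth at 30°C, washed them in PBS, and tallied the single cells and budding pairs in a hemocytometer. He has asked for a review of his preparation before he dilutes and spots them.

Dilute both suspensions from the counts already made, because the YPD cultures are suitable for this job.

The project does bring a known difficulty to mind. Cells with no functional CHT3 remain in chains and clusters in YPD broth, at either 30°C or 37°C. Each cluster founds one colony, so colony counts understate cell numbers. For such a mutant, one would grow every strain on nutrient-poor Winge agar and harvest directly from the plates. Here, however, both alleles have been restored, and the deletion strain itself is not being tested. The single cells and budding pairs in his chamber are what normal separation looks like. Changing the medium would cost him 38 hours of incubation and correct nothing.

He can finish in the ordinary way.

1. Confirm that the tallies cover a few hundred cells per strain and that buds were scored by the same rule in both.
2. Calculate cells per mL as the mean count per large square multiplied by the dilution factor and by 10⁴. This assumes a standard square of 1 mm² and a depth of 0.1 mm.
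3. Find the volume of stock needed by multiplying the target concentration by the final volume and dividing by the stock concentration. Use an intermediate dilution if that volume is too small to pipette accurately.
4. Vortex each stock immediately before sampling, since yeast cells settle, and make up the final volume with PBS.
5. Prepare tenfold serial dilutions with fresh tips, spot equal volumes of both strains on the same plates, and incubate the test and control plates together.
6. Repeat with independent cultures, and record the medium, temperature and growth phase.

The preparation is approved as it stands.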